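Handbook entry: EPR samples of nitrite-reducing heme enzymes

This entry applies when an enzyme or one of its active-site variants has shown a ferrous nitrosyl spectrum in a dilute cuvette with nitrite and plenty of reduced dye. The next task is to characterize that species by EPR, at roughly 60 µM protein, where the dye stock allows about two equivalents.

1. Incubate enzyme, nitrite and dye anaerobically at pH 7 for 30 minutes to begin reduction.
2. Add 30 equivalents of the NO donor diethylamine NONOate from alkaline stock. The nitrosyl leaks NO, and spent dye cannot regenerate it. Free NO reverses the loss, roughly doubling or tripling occupancy.
3. Leave capped for 60 minutes, then freeze anaerobically. Variants can fill slowly, probably because reduction depends on proximal ligand departure.

These are working values, so confirm that the heme spectrum plateaus. Enzymes that quickly form a stable nitrosyl need neither donor nor delay.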